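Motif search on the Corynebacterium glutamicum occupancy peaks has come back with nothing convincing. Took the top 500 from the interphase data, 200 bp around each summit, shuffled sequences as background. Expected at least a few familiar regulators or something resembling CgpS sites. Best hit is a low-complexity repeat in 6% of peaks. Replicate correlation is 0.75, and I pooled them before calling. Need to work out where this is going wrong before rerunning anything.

My best bet is that I've asked for one motif from a mixture of unrelated sites. Interphase occupancy reports many proteins at once, so each regulator may contribute only a handful of the 500 peaks, and the strongest may mostly be RNA polymerase. I can check this with the existing files, starting with both replicates, input and GC content in a browser.

1. Are the top peaks polymerase? If they cluster at rRNA, tRNA and ribosomal protein genes, probably. Rifampicin wouldn't remove this, since it holds polymerase at promoters. I should subtract matched polymerase ChIP if available, or otherwise set aside highly expressed genes and their promoters.

2. Is the search too broad? I'd narrow to 50 to 80 bp around sharp intergenic summits and group them by regulon or function. Testing known GlxR, RamA, RamB and DtxR motifs from CoryneRegNet with AME or CentriMo is more sensitive than discovery.

3. Is CgpS represented at all? It spreads across AT-rich DNA, so summits suit it poorly. I need to compare the signed interphase/input track, smoothed over about 500 bp, with published CgpS binding, especially across CGP3. DNA bound by some silencers is depleted from the interphase. I don't know whether CgpS behaves that way, so I'll look for troughs as well as plateaus before polymerase subtraction, and call them separately.

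4. Is the background misleading me? Shuffling destroys natural repeats, making them look enriched, which probably explains the 6% hit. I'll mask low-complexity sequence and use unoccupied genomic windows matched for length, GC and intergenic content.

5. Are the peaks reproducible? A correlation of 0.75 doesn't settle that, and pooling hides disagreement. I'll compare peak strengths between replicates and keep those supported by both, dropping any that also spike in input.

The deciding check is whether published regulator sites show occupancy in each replicate relative to matched control promoters. If they do, I'll rerun STREME on the cleaned subsets. If they don't, I need to revisit normalisation, growth conditions and the extraction before any more motif searching.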